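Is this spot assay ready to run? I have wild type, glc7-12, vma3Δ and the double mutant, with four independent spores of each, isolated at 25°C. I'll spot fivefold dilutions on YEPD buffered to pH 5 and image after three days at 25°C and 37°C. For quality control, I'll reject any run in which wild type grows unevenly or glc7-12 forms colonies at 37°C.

Most people would ask about stray background mutations, but four independent spores per genotype should expose those.

I'm more concerned that your negative control is expected to fail on a medium chosen to suit a different mutant. Conditional defects can depend on what cells grow on as well as on temperature, so a control can stop being negative when nothing has gone wrong.

Here, your rule about glc7-12 would make you throw out valid runs and blame the incubator. YEPD buffered to pH 5 suppresses this allele, as it does rsp5-1, though nobody knows why. Expect clear growth at 37°C, if not necessarily full-sized colonies. It is the double mutant that grows very poorly at 37°C, while resembling the vma single at 25°C.

Move the rejection rule to unbuffered YEPD. Spot wild type and glc7-12 on that medium at both temperatures, beside your buffered plates, and question the strain or incubator if glc7-12 grows at 37°C on both media. Keep all four genotypes together at pH 5, and judge the double against the singles on its own plate.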